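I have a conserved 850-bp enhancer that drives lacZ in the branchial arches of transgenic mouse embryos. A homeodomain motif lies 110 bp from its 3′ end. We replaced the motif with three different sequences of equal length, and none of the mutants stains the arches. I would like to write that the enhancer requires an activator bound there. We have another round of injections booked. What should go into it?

Inject two nested 3′ truncations removing the motif and its neighborhood, alongside wild type. All three substitutions could share local damage that disables an otherwise capable enhancer.

If truncation also reduces staining, activating input is supported. If staining survives, invert 50–80 bp around the motif, with and without a substitution. Expression from both inversions favors local disruption, though how often this happens is unknown.

Before dismissing an activator, especially without rescue, mutate neighboring sites alone and with your substitution. Increased or restored staining suggests that truncation removed a repressor along with a real activator.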